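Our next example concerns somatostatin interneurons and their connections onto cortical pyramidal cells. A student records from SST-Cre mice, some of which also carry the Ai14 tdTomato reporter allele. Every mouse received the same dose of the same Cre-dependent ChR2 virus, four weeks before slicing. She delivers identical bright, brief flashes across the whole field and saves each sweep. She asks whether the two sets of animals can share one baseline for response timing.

When you hear the word reporter, ask what that allele actually makes. If it supplies the channelrhodopsin, as Ai32 does, currents can start later than they do with a virus, probably because there is less opsin to drive the axon to threshold. Under strong light that delay is steady, so you would expect similar jitter but keep the latencies apart.

Now look at her animals. Ai14 makes a red fluorescent protein. All of the channelrhodopsin came from one virus, at one dose, with the same time to express. She has a single delivery route, and so she has no reason to predict a later response in the red mice.

She can go ahead with the usual analysis. She times each current from the start of the flash, then calculates a mean and a standard deviation for each cell. She plots the cells by genotype, as she would before combining any animals, and if nothing stands out she builds one baseline. She needs neither an offset nor a second latency window.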